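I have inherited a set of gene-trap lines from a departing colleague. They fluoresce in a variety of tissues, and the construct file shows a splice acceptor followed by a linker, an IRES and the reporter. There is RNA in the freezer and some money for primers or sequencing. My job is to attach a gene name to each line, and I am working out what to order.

The only part of the cassette that a fluorescence-producing transcript has to keep is the reporter's coding sequence. If the host exon splices to a cryptic acceptor just ahead of it, the linker and IRES vanish while the signal can remain. Primers beside the designed acceptor would then give me nothing, or a minor isoform that falsely reassures me. I will therefore work outward from the reporter.

If I use 5' RACE, I need three antisense primers. Measured from the start codon, I will try the reverse transcription primer at 200–300, the outer at 120–180 and the inner at 50–100, avoiding anything shared with other fluorescent markers. I must resist throwing away bands that look too small.

If I use RNA sequencing, I want long reads and few lines per pool, because a useful read has to span reporter, leftover cassette and enough host to map. I will query both orientations with a stretch from the reporter's beginning that is absent from the genome, and insist that the mate be reporter too.

Either way, I then read upstream until agreement with the cassette ends, clip off the cassette portion and map what is left. I will believe a junction if it comes after an AG in the construct and lands on a host donor. Genomic flanking PCR should put the insertion downstream and facing the right way. A hit far ahead of a coding region may be an unannotated untranslated exon.

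Finally, I will compare acceptors between lines and look at coverage along the cassette, trusting junction reads more than depth. If the IRES is gone, the host reading frame may matter for translation.

The support for this concern is narrow, and my construct may splice just as drawn. Starting from the reporter will reveal that too.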